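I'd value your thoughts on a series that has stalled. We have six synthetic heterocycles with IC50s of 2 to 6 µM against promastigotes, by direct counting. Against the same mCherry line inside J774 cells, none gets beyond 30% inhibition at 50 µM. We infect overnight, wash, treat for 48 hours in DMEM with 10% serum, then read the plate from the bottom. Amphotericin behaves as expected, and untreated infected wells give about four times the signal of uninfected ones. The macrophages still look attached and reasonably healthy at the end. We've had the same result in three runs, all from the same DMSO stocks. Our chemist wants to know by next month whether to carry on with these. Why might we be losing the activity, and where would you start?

Most likely too little free compound reaches the amastigotes, or that stage is less sensitive. I'd start by repeating the promastigote assay with fresh and old stocks, alongside Giemsa counts of treated macrophages.

1. Access may be poor, through serum binding or failure to enter the acidic vacuole. Compare promastigote IC50s at 5, 10 and 20% serum. If they shift, try macrophages in 2 to 5%.
2. Amastigotes may depend less on the target or die more slowly. Test axenic or freshly released amastigotes, and extend macrophage treatment to 72 or 96 hours.
3. The compounds may degrade or precipitate. Look for crystals, and test medium incubated for 48 hours with and without J774 cells on promastigotes, against matching drug-free medium. If potency falls, redose daily.
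4. Fluorescence may understate killing, because mCherry lingers and some heterocycles fluoresce. Yours may not, but fluorescent compound held in macrophages can mimic surviving parasites despite washing and blank subtraction. Include treated uninfected wells at every dose, and use counts for the IC50 if those wells brighten or the two readouts disagree.

Take your best two or three compounds through this, which should fit into three weeks. If they kill free amastigotes but fail inside cells, your chemist has a permeability or stability problem worth tackling. Carry on if counts give an intracellular IC50 below about 10 µM with tenfold selectivity. If fresh material misses free amastigotes too, I'd park the series.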